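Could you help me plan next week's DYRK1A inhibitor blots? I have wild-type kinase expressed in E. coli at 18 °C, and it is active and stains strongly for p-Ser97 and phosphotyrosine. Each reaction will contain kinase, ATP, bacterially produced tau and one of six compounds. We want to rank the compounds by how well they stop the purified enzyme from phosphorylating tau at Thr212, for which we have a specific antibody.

Start by finding an enzyme amount and reaction time over which tau phosphorylation rises linearly, because reactions that reach a plateau understate inhibition.

Your existing kinase is suitable. The preparation becomes a problem when the readout is DYRK1A's own Ser97, which reacts once during folding. That assay needs Y319E or Y319D expressed at about 6 °C. You are measuring tau, a separate substrate that the mature enzyme phosphorylates repeatedly, so the phosphate already on Ser97 is no obstacle.

1. Prepare a dilution series of each compound, with 1% DMSO in every reaction.
2. Preincubate with kinase for 30 minutes, then add fixed amounts of tau and ATP. Include vehicle and no-ATP tubes.
3. Stop with SDS sample buffer at your chosen time, and probe for p-Thr212 and total tau without saturating the bands.
4. Correct for loading, subtract the no-ATP background and express each value relative to vehicle.
5. Fit four-parameter logistic curves and rank the IC50 values, stating the ATP concentration used.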